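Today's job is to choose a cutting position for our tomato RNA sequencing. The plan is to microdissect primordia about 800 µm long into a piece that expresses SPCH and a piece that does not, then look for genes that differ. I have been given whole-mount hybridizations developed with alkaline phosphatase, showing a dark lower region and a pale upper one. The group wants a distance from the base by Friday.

What catches my eye is that our negative piece is defined entirely by a lack of precipitate. Dispersed SPCH cells can escape colorimetric detection. Cutting at the colour's edge might put expressing cells in both tubes and undermine the whole contrast.

Before naming a distance, I want a fluorescent map with tyramide amplification. My bench order will be DIG hybridization, stringency washes, peroxide quench, block, mouse anti-DIG, wash, peroxidase-linked goat anti-mouse, wash, and Alexa Fluor 488 tyramide. I must adjust development to leave the sense samples empty. Clearing and wall staining take two days in 1% Calcofluor White in ClearSee, so Friday may slip.

On the confocal I'll search a dozen or so primordia from end to end for dot clusters within epidermal outlines. The cut belongs beyond the most distal positives. If they reach the apex, there is no negative piece, and we need to redesign.

I don't know that tomato has this problem, since the evidence comes from a single species. Laying the new maps beside the old pictures will be my check.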